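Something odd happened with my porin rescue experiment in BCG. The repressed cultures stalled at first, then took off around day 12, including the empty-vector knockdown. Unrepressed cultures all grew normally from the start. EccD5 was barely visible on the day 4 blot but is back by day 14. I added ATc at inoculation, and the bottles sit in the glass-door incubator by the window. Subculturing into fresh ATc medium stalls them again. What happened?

Your ATc almost certainly decayed, since it breaks down in light and at 37°C. EccD5 then returned and growth resumed, even without porin. Escape mutants are unlikely because fresh ATc stalls the cultures again.

For the repeat:

1. Wrap the bottles in foil and use fresh ATc stock, stored dark at -20°C.
2. Replenish ATc at your usual dose every three to four days, giving controls matching solvent.
3. Blot EccD5 on days 4, 8 and 14, and score rescue only while the empty-vector knockdown remains stalled.

One unwrapped bottle dosed only at inoculation should reproduce the rebound. If protected, replenished cultures also take off, plate with and without ATc to check for escapers and restart from frozen stock. Don't count this run's late growth as rescue.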